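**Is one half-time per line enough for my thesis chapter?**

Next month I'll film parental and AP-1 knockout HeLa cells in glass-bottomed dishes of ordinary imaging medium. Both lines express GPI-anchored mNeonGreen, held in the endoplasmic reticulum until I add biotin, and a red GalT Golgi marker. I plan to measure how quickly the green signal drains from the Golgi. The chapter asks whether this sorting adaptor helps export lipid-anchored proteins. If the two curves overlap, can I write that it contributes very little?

**Best answer**

No. In HeLa cells, AP-1 knockout barely changes Golgi exit of GPI-anchored cargo while microtubules are intact, yet exit takes 1.5 to 2 times as long as in controls once they are removed. Intact knockout cells also make many tubules carrying mixed cargoes, which probably empty the Golgi without proper sorting.

1. Prepare both lines with and without 10 µM nocodazole to remove microtubules. Add it four hours before biotin and keep it present.
2. Release with 100 µg/mL cycloheximide in every dish and film for two hours. Outline all GalT-positive stacks, because nocodazole scatters them.
3. Measure half-times from peak fluorescence. Time arrival separately, since late arrival can resemble slow exit.
4. Divide the knockout half-time by the parental one within each condition. Parental cells should slow only modestly in nocodazole. If they stop exporting, that arm tells you nothing.

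If the ratio does not rise and carriers look normal, use your original result. If it rises or tubules are excessive, report both conditions and examine sorting: co-release your reporter with the cation-dependent mannose 6-phosphate receptor and compare shared tubules in both lines without nocodazole.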